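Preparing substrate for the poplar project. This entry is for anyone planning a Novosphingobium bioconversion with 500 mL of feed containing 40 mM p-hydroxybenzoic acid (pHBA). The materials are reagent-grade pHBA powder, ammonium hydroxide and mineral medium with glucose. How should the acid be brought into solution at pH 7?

Oil extracted from alkaline poplar liquor at pH 2 can take about four ammonia equivalents per pHBA, probably because other acids accompany it. Reagent powder is pure, so direct neutralization is right.

1. Stir 2.76 g of pHBA into water to supply 20 mmol.
2. Add ammonium hydroxide slowly until the solid dissolves and the pH holds at 7. Expect about 20 mmol, since pure pHBA takes one equivalent.
3. Make up to 500 mL with medium.
4. Feed in steps, keeping reactor pHBA below about 20 mM, because large doses can convert incompletely.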